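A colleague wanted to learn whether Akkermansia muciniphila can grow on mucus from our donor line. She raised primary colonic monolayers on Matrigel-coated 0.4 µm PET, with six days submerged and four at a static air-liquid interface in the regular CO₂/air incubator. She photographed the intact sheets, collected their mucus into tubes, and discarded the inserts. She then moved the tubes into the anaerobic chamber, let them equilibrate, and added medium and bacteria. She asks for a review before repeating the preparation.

The culture method is appropriate, and she can repeat it unchanged.

A project involving primary colon cells and anaerobes does warrant a look at the membrane. Sheets on Matrigel-coated 0.4 µm PET can appear healthy in air, then die or detach when their exposed surface is made anaerobic and inoculated. Such experiments need 8 µm PET with a thin collagen I film anchored and dried onto it before Matrigel coating. Larger pores without the film do not support confluence.

Here, however, only harvested mucus entered the chamber. The epithelium spent its whole life submerged or at an aerobic interface, and the standard insert handles both. Building a composite support would add work without addressing any problem in her experiment.

She should proceed with the usual growth comparison. Inoculated medium without mucus will show how much growth the medium itself allows, while uninoculated mucus will reveal contamination and background turbidity. She should use equal amounts of mucus across the test tubes and treat separate harvests as her replicates.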